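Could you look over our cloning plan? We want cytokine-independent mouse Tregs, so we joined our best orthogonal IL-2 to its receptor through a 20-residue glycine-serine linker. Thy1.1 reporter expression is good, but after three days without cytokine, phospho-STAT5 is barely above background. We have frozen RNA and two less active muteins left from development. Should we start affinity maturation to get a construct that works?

Retrieve those two muteins first. In a constitutive fusion, a poor soluble agonist can maintain signaling where a strong one fails, so maturation may take you the wrong way. Support comes from just one mouse receptor system, so compare directly.

1. Pair all three ligands with several glycine-serine and CD25-derived linkers long enough to bridge the termini. Your single linker cannot rank them.
2. Remove cytokine and read phospho-STAT5 15–18 hours after transduction and around day three. Include starved wells, fed wells and Thy1.1-negative bystanders.
3. Choose on persistence: divide the Thy1.1-positive fraction on day five of withdrawal by its day-one value. Confirm with Bcl-2 and division tracking, and reject constructs that activate bystanders.
4. Test your RNA for transgene, Socs2 and Cish. An early signal that fades, with both genes induced, suggests feedback. A signal that never rises, with transgene present and neither induced, suggests an upstream block. Then compare surface with total fusion protein, since Thy1.1 doesn't report receptor abundance.
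5. Verify that the winner retains native gamma-chain cytokine responses, and limit its expression to Tregs.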